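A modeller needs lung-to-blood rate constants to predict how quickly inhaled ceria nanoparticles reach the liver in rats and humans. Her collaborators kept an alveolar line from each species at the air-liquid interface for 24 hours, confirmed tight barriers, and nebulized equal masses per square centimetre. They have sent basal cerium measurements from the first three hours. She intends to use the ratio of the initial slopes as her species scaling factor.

Consider what produces each slope. Particles land in liquid covering the cells, travel through it, and only then cross the epithelium.

One microlitre spread over one square centimetre stands 10 µm deep. A surface volume V in µL on area A in cm² therefore has depth 10V/A. Adding the nebulized depth n gives h = 10V/A + n. A dose D in ng/cm² then starts at C = 10D/h µg/mL.

If early flux is roughly proportional to concentration, the slope reflects cellular permeability divided by h. Travel adds a further delay as h grows. Since lines can maintain severalfold different depths, the proposed species factor could carry a property of the cultures into every liver prediction.

Before fitting, obtain V by pipetting unrinsed spare inserts at exposure time, using confocal imaging for layers below about 10 µm. Measure n too. Request separate apical, cellular, and basal amounts, early and late. Prolonged apical retention followed by catching up in the deeper culture implicates the liquid.

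This reasoning supplies no validated correction, so do not simply multiply slopes by h. Test it by repeating at matched depths with barriers rechecked, and fit those data.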